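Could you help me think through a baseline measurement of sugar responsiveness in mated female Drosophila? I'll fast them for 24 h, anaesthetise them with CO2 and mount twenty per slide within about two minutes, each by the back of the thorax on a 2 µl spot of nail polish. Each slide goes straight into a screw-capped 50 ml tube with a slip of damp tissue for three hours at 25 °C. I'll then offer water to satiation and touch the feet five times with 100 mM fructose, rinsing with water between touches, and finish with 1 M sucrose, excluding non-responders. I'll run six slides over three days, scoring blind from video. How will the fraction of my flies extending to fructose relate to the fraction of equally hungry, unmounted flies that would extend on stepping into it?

Suppose the retained flies all pass the sucrose check, yet the fructose fraction is wrong. That check shows only that a fly can answer a very strong stimulus, so it would miss partial impairment acquired earlier. Brief CO2 exposure is an unlikely cause after three hours of recovery. The sealed tube is a much stronger candidate.

Each slide carries 40 µl of polish, containing roughly 25 mg of solvent, typically ethyl and butyl acetate. Two minutes allows the drops to skin over, but much of the solvent remains. If only a tenth evaporates into 50 ml, it gives roughly 50 mg per litre, on the order of 10,000 ppm, for hours. Ethyl acetate is used in insect killing jars, and damp tissue is unlikely to absorb enough to protect the flies. Every slide receives the same exposure, so agreement across days offers no reassurance.

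The measured fraction will probably fall well below that of unmounted flies, and there may be no usable fraction because most flies are narcotised or dead. Excluding sucrose non-responders would leave a selected, possibly impaired remnant. Let the polish dry in moving air and recover the flies in a large, ventilated humid chamber, or mount them without solvent, for example in pipette tips. Even then, equivalence to walking flies needs a direct comparison.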